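Cholesterol efflux assays can estimate how much cholesterol leaves macrophages through one transporter, ABCA1. Experience with human serum suggests a substantial share. With mouse serum that expectation is severalfold too high, possibly because there is less of the particle that accepts cholesterol from ABCA1. A familiar number can thus describe its source material while passing for a general constant.

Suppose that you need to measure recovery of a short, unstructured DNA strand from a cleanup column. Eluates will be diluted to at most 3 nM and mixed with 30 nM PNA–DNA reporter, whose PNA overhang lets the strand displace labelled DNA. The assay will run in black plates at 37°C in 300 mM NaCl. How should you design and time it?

Any timing taken from ordinary strand displacement would cross from one chemistry to another, bringing the first chemistry's speed with it. All-DNA reactions are our human serum, and the PNA reporter is our mouse serum. A six-base overhang read after two minutes would show only part of the signal. Judged against fully released label, a good column would appear to lose DNA.

With PNA, the rate goes on rising through ten bases and even there only approaches 10⁵ M⁻¹s⁻¹, probably partly because PNA–DNA pairs are hard to break. Unlike the transporter's small share, this shortfall can be overcome by waiting.

1. Order a ten-base overhang, avoiding purine-rich or self-complementary PNA.
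2. Budget about 13 to 45 minutes for 90% signal at 30 nM.
3. Follow a pure standard every 30 seconds for at least an hour, confirming its endpoint with an annealed sample.
4. Read the eluates once that standard has reached its endpoint.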